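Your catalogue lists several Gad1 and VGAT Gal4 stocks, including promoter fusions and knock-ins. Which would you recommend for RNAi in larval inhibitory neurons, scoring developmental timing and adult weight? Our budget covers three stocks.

I'd choose these three, checking current listings since I can't see the catalogue:

- A Gad1 T2A knock-in (Trojan) would be my main driver, because it should closely follow native expression.
- A VGAT knock-in provides an independent test.
- A Gad1 promoter fusion leaves the native gene intact, although it may miss cells or label extra ones. I'd prefer it to the common VGAT fusion, which also labels the growth-regulating insulin-producing cells (IPCs).

Knock-ins can disrupt their host gene, so use them heterozygously and always score driver-only and hairpin-only controls. If your budget must also cover RNAi lines, buy the Gad1 knock-in and two non-overlapping hairpins instead.

Check each larval pattern with UAS-GFP first, including the gut and ring gland, where expression could alter growth. Co-stain for GABA and Ilp2, and subtract any labelled IPCs with Ilp2-LexA and LexAop-Gal80 before crediting inhibitory neurons. Rear about 30 larvae per vial, exclude balancer progeny and weigh the sexes separately.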